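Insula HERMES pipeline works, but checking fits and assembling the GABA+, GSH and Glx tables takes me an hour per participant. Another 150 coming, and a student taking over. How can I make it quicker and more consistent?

Batch the processing, generate the tables by script, and inspect closely only the flagged scans. Five to ten minutes per person is a reasonable target.

1. Freeze the software version, basis set and settings. Keep your current package, using an Osprey job file or Gannet batch script, with consistently named folders.
2. Have an R or Python script join outputs by participant ID into one table containing metabolites, tissue fractions and quality measures. Make missing or duplicate IDs raise an error. Fix which spectrum supplies Glx, since the sum and GABA difference values aren't interchangeable. The difference is often less scattered in adults, though not everywhere, so check SD/mean and dependence on linewidth in your existing data before choosing.
3. Flag scans automatically. Reasonable starting points at 3 T are creatine linewidth above 10 Hz, Gannet-style fit error above 15%, or SNR, drift or rejected transients more than three robust standard deviations from your median. Tune these on your existing data.
4. Produce one page per person showing the fits, residuals and voxel overlay. Glance at every page, since numbers can miss lipid, subtraction artefacts and misplaced voxels.
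5. Record pass or fail with a reason for each metabolite, blind to group, because GSH can fail while GABA+ is fine. Never exclude on concentration alone.
6. Give the student a short guide with good, borderline and bad examples. Rate 20 scans independently, settle disagreements, then double-check one in ten.

Before handing over, confirm that the script reproduces your hand-built tables. Then run it weekly, so acquisition problems surface early.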